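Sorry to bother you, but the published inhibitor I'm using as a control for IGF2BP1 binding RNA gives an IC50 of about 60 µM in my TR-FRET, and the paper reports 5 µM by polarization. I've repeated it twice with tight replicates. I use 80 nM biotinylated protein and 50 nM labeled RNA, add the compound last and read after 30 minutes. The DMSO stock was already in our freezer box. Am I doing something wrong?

Probably not. My best bet is that your concentrations are raising the IC50, since 80 nM protein and 50 nM RNA may be well above Kd. Compare the paper's conditions, and try about 5 nM protein with RNA at or below Kd.

Adding compound last also matters if the complex dissociates slowly. Preincubate it with protein for 30 minutes, add RNA, and read at 30, 60 and 120 minutes.

The inherited stock could also be degraded or precipitated, which tight replicates won't reveal. Run it beside freshly dissolved powder under both protocols on one plate, with matched DMSO, to separate stock from assay effects.

If the gap persists, try the paper's polarization conditions and construct. Meanwhile, unlabeled RNA makes a dependable positive control. If that also competes poorly, or a labeled binding-site mutant RNA still signals strongly, streptavidin detection might be adding nonspecific signal, which you can check by switching to anti-tag detection.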